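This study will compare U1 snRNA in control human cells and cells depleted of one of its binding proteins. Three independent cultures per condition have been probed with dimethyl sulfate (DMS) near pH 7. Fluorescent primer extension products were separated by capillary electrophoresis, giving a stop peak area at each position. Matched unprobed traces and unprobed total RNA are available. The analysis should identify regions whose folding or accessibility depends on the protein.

An automatic A/C filter would miss informative peaks, while reading every new U peak as refolding could misdescribe a newly exposed pseudouridine. This modified base sequences as U but may react more strongly with DMS. Evidence is narrow and findings differ among laboratories, so assignments will be verified as follows.

1. We will first tabulate U and G peaks reproducibly above unprobed traces and display them separately. These bases will be entered as missing only when generating A/C folding restraints.
2. Reactive uridines will be cross-referenced with modification catalogs and reported as possible pseudouridines, with local environment as the competing explanation.
3. About 30 micrograms of unprobed RNA per condition will receive 0.17 M CMCT, a carbodiimide, in denaturing urea-bicine-EDTA near pH 9 (10 minutes, 37 °C). Precipitated RNA will then be held in 50 mM sodium carbonate with 2 mM EDTA, pH 10.4 (four hours, 37 °C), removing G and U adducts while sparing those at pseudouridine N3.
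4. Extension traces will be compared with CMCT-free controls. Pervasive G and U peaks will flag incomplete reversal. Sites obscured by natural stops will receive no call.
5. Double positives will be classed as probable accessible pseudouridines, CMCT-only sites as probable shielded pseudouridines, and DMS-only sites as possibly ordinary uridines in unusual surroundings. Missing DMS signal will not establish pairing or an unmodified base.
6. An unmodified transcript and cellular RNA will be refolded identically and probed. Peaks exclusive to cellular RNA will support modification. The transcript is essential because refolding does not remove pseudouridine.
7. Comparisons between conditions will include G and U, since protein binding can suppress their peaks. We will flag changes of at least 1.5-fold averaged over the three experiments, without claiming direct contact.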